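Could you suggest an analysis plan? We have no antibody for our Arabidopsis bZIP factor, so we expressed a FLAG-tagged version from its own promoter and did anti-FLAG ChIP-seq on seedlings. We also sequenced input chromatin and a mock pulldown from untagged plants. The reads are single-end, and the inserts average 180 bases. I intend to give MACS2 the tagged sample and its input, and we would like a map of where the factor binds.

A single run against input could label thousands of background ripples as binding sites. Given a control, MACS2 estimates local background from it instead of from the surrounding 10 kb of your ChIP. Wherever that estimate falls too low, noise can pass. Tagging the protein does not change this.

Make three runs, using input, mock, and no control. Give them all `--nomodel --extsize 180 -q 0.05` and the same Arabidopsis genome size, then exclude known artifact regions. Tabulate counts and overlaps, and distrust any control that multiplies the calls. Repeating at `-q 0.01` will reveal how many are borderline.

The deciding step is to score shared and run-specific peaks separately. Real sites should stand above their ChIP flanks and, as a group, carry your factor's motif more often than matched random regions. Keep a control that contributes such sites or mostly clears artifacts. If both mostly contribute flat, motif-poor calls, use the uncontrolled run after deleting sites with clear control pileups.

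This effect is thinly documented, so your controls may well pass.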